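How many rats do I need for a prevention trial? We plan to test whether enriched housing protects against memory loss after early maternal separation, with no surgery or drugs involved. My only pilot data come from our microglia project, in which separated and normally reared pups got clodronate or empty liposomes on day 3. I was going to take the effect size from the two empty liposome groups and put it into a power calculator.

Base the calculation on separated versus normally reared rats that were never injected. Your pilot measures separation in animals also exposed to anesthesia, injection and liposomes, which can disturb newborn microglia. Some or all of that deficit might require the combination, even if clodronate prevented it, leaving your trial underpowered or with nothing to prevent.

This remains a hypothesis, so pilot uninjected, saline and empty liposome groups under both rearing conditions, matching your trial's sex and testing age. Compare the separation effects with confidence intervals, then power for the share of the uninjected deficit you expect enrichment to prevent.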